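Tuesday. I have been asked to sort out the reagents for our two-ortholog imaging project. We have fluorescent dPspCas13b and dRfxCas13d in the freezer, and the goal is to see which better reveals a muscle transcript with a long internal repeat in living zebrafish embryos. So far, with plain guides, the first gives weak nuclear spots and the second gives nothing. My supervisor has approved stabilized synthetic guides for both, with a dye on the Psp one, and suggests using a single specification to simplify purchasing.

A Cas13 guide has two unequal ends, a free spacer and a direct repeat that the protein must recognize. These two orthologs arrange them in opposite orders, so I need two specifications.

For Psp, the spacer comes first. I will request 5′ Cy3, which itself improves contrast, and a native repeat with a 3′ hydroxyl. Putting that dye at the 3′ end risks losing the signal altogether.

For Rfx, the spacer comes last. I will request 2′-O-methyl phosphorothioate on the final three nucleotides and nothing on the 5′ repeat. Leaving that repeat alone is a precaution, since the direct evidence of harm is slim and comes from Psp. I won't discard Rfx yet, because it may label only with a modified guide.

I'll start each at 5.6 µM protein plus 8.4 µM guide, preassembled, with about 1 nL per one-cell embryo. Plain and non-targeting guides go into siblings. I'll compare nuclear signal-to-noise in the protein channel, omit nucleolar aggregates, and check the spots by single-molecule FISH before choosing.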